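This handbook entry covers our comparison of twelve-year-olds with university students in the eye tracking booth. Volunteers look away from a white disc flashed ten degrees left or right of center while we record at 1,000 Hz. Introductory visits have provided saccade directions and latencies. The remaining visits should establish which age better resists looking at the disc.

1. Make fixation offset the go signal, 0–350 ms before the disc, with a deadline 450 ms after offset. Urgency exposes capture, which peaks around 100 ms after the cue.
2. Keep fast guesses, because they establish chance.
3. Plot each volunteer's accuracy against cue-to-saccade time, because averages blend capture, lapses and timing.
4. Compare dips and times of recovery to 75% to assess resistance.
5. Estimate lapses only from each age's plateau, since reflex-like errors can come at 160–250 ms without urgency.
6. Verify the dip in pilot data, because labs report mixed results.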